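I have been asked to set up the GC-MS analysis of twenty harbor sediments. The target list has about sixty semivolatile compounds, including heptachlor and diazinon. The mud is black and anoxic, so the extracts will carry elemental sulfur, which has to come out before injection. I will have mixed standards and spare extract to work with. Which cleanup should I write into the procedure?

EPA 3660B's pesticide warning about copper powder tempts me toward tetrabutylammonium (TBA) sulfite, but that alone shouldn't exclude copper. In clean solvent, coarse, acid-activated, rinsed granules leave roughly 80–90% of heptachlor and diazinon after a night in the refrigerator. They also leave fewer semivolatiles poorly recovered than TBA sulfite does. Their performance in real extracts isn't established, so I'll spike triplicate harbor aliquots before cleanup and subtract a treated, unspiked one. I'll try granules first, keep them if recovery is adequate and the sulfur peak disappears, and otherwise compare TBA sulfite.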